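A pen mark beside a seedling's root tip, made on transfer to the inhibitor fluridone, separates two opposite responses. Above it, side roots become more numerous than in controls. Below it, they become scarcer. Add the counts and the drug may seem inactive.

Virus resistance can get lost in a total too. An introduced gene may sharply reduce yellowing yet leave leaf curling intact, so a single severity rating makes protected plants look badly diseased. In each case, one component covers up what another is doing.

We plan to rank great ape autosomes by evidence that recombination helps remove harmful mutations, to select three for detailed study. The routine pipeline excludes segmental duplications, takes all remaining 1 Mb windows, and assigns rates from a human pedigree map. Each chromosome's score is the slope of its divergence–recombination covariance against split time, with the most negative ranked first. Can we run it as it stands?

This score, like the total root count, spans zones whose contributions may offset each other. The interior holds the response we want, as yellowing does in the plants. The ends recombine heavily and diverge faster, probably partly through GC-biased gene conversion, and so push the score upward. We could discard our best candidates.

Dropping the ends can change the sign: a covariance that climbs with split time overall can be negative and falling in the middle half. That pattern fits purifying selection without proving it. Evidence is limited and other groups' results vary, so check each autosome before ranking.

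1. Plot divergence by position for successively older splits, noting where the ends bend upward.
2. Calculate slopes for the whole chromosome and its middle half.
3. Shift the boundary around the bend to see whether the sign survives.
4. Obtain intervals by resampling the same genomic blocks for all pairs.
5. Report both slopes, ranking on the interior wherever the excess divergence lies at the ends.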